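A nearly unchanged titer might suggest that filtering concentrated baculovirus has done no harm. Yet this laboratory delivery vehicle can lose much of its ability to carry protein into cells while still delivering genes, probably because shearing spills the cargo from its loose envelope. Handling can deplete one component and spare the one used to judge it.

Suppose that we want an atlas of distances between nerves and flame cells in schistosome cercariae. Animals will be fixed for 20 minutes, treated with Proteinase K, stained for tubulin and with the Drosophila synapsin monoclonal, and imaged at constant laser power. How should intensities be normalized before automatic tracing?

Any normalization assumes that target and reference come through preparation alike. Here digestion takes the place of the filter, flame cells persist as gene delivery does, and neural labeling is the vulnerable cargo. Even brief protease treatment often eliminates neural tubulin signal, and it impairs synapsin staining, probably by epitope cleavage. Scaling to bright flame cells cannot restore missing fibers, so distances to the nearest nerve would be inflated.

Whereas the virus can be filtered earlier, the protease should be dropped altogether, because the most sensitive target governs a co-stain. Fix for 2 hours in 4% formaldehyde, rinse, and give 20 minutes in 1% SDS in PBS. Confirm that flame cells remain identifiable and that the head commissures and both tail cords are visible. Only then set tracing thresholds, using each channel's own background.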